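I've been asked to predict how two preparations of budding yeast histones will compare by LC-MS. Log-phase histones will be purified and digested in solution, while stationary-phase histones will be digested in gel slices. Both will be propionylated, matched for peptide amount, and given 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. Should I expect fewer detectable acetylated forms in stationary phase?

Before thinking about biology, I notice that two differently handled samples will share one reaction recipe. If one carries more interfering material, less of it gets converted, and a difference in chemical yield passes for a difference between the cells.

The vulnerable set here is the stationary one. That PIC dose suits solution digests but leaves histone peptides from gels partly unlabeled, maybe because residues consume it. I can only suspect this for yeast, but it would weaken those peaks and exaggerate any real loss of rare acetylated forms. I might get the expected answer partly for the wrong reason.

I'll put both sets through gels and use the conditions meant for gel extracts, because merely leaving the 1% reaction longer is an unproven remedy. Each 10 µl of peptides at pH 8.5 will get 3 µl of fresh 5% (v/v) PIC in acetonitrile, added in the hood, followed by 90 minutes at 37 °C. On spare bands from each phase, I'll first check that unlabeled signal is similarly low.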